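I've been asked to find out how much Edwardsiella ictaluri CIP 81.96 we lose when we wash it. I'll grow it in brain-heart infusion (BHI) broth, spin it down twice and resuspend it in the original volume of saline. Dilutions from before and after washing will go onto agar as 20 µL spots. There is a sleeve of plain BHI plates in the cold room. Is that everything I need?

That sleeve won't do. This strain comes up as patches on unsupplemented BHI agar, which would leave me without a number for either sample. Bovine liver catalase at 100 U/mL in the agar gives individual colonies, so my first task is pouring new plates.

For 500 mL I need 50,000 units, or 20 mg of a 2,500 U/mg powder. I'll dissolve it fresh, filter-sterilize it, stir it into autoclaved agar cooled to 45–50 °C and pour at once. The plates can wait in a dark box in the cold room. The broth can stay as it is.

I'll spot tenfold dilutions, leave them overnight at 30 °C, count, and look again at 48 hours. Colony-forming units per millilitre will be the mean per spot times the dilution factor, divided by 0.02 mL. The fraction lost is one minus the washed count over the unwashed count.

I can't assume that these plates catch every survivor, so I'll call the result a loss of colony-forming units. Both samples are going on the same batch of catalase agar.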